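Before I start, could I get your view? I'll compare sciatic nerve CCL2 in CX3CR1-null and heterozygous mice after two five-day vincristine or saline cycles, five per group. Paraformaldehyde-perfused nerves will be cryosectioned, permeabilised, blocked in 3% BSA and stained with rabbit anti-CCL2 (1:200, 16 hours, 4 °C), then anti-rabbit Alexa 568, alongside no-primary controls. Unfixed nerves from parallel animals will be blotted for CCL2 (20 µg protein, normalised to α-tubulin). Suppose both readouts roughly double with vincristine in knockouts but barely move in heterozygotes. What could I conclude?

Let's start with what the antibodies need. They are usually validated on recombinant protein or stimulated cells, where CCL2 is plentiful, whereas our nerve has little CCL2, sticky myelin and macrophages bearing Fc receptors. Could we be seeing something else? Our no-primary control cannot exclude unwanted binding by the primary. However, Fc binding and myelin background would not give a band at CCL2's size on a denaturing blot. An impostor would have to run at that size, appear in fixed sections and double only in treated knockouts. That is much less likely than induction of a chemokine known to respond to nerve injury.

We might also question α-tubulin, since vincristine targets microtubules. To create the doubling, tubulin per 20 µg of protein would have to halve in knockouts alone, and that still would not explain the staining.

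With a band of the expected size and a supported genotype-by-treatment interaction, we can conclude that vincristine raises sciatic nerve CCL2 roughly twofold when CX3CR1 is absent, with little response at this time point when one copy remains. We cannot yet say which cells supply it, whether there are more of them or each makes more, or whether it causes pain.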